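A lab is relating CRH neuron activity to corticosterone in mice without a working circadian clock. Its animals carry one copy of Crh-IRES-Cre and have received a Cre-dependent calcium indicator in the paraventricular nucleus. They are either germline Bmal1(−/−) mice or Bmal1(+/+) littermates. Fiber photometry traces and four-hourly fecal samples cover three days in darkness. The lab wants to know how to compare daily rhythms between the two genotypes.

Start from what removes the protein. In a conditional knockout, a neuron loses BMAL1 only after Cre excises both floxed alleles. One copy of Crh-IRES-Cre can fall short of this, leaving protein and hormone rhythms intact. That situation calls for two Cre copies and homozygous Cre-only controls, although experience among labs is mixed and should be checked by co-staining CRH and BMAL1.

These mice, however, inherited two null alleles. Every cell lacks functional BMAL1 regardless of recombination. Cre only switches on the indicator, so a missed neuron contributes no signal but still has no clock. Heterozygous Cre is therefore appropriate, and the comparison can proceed as usual.

Corticosterone normally rises around subjective dusk, which is circadian time 12. For each mouse and day, divide the mean at times 10–18 by the mean at 22–6. Find individual peak times for both hormone and calcium signals, and assess their clustering with Rayleigh tests. Compare genotypes with the mouse as the unit, and attribute differences to whole-body Bmal1 loss, since the deletion extends beyond CRH neurons.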